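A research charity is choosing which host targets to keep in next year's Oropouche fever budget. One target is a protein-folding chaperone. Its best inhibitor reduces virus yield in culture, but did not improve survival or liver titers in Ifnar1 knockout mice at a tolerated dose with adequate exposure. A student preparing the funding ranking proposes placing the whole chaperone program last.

**Why is that ranking premature?**
These mice cannot sense type I interferon. A host-directed inhibitor might require it, however unrelated protein folding seems, so a useful target could look worthless.

**Which experiment should come first?**
Compare nontoxic inhibitor with vehicle in knockout and wild-type primary macrophages, both supporting infection. Determine log10(vehicle titer / treated titer) per genotype, and test whether the reductions differ.

**How should the outcome guide funding?**
Suppression in both supports demotion. Suppression solely in wild-type cells leaves the target unresolved, warranting money for interferon-competent testing but not yet for development.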